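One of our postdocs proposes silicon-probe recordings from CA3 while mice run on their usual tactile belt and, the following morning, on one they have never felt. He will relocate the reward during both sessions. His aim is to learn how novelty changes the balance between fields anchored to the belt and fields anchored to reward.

Most people would simply contrast the two sessions, but that changes belt order along with novelty. In neighbouring CA1, at least on one rig, a second belt increases reward following even after equal training. Reports from different labs conflict, and CA3 needs its own test.

He should add mice whose second-belt reward move comes after as many fixed-reward laps as they ran on the first, roughly 700. Any increase that survives cannot be credited solely to novelty. I would approve the plan with that group added and each belt analysed separately.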